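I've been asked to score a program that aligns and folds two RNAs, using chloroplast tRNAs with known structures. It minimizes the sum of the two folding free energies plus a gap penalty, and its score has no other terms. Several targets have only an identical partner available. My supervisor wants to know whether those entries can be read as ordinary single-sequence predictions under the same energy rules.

Identical partners make me pause, because they can cause trouble for grammars trained on diverged homologs. Such models apparently learn to take conservation as a sign of pairing, so they overpair exact copies and lose precision without gaining sensitivity.

That requires a score that responds to conservation, however, and this one contains only energies and gap costs. A matching position earns no reward for being paired. With two copies aligned without gaps, every shared structure scores exactly twice its single-sequence energy. Doubling all the energies leaves the best structure unchanged, apart from how ties are broken, provided the same structures are allowed.

So the straightforward reading is right, and I'll run the benchmark as planned. I'll compare each target's prediction with its reference and report sensitivity as correct/reference pairs and positive predictive value as correct/predicted pairs. The identical entries stay in, labeled with their identity and without any correction. I'll tell my supervisor that they amount to single-sequence energy minimization and simply receive no comparative benefit.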